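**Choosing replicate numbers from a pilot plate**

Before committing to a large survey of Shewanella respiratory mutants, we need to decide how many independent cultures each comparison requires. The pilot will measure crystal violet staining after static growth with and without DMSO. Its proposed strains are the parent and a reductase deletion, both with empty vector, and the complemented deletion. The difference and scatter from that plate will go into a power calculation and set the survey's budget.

The usual approach takes the effect size from the vector controls, which risks making a real effect look too small to pursue. In one Shewanella algae strain in static Marine Broth, an empty vector raises baseline biofilm enough to hide a roughly twofold DMSO response. Treat other strain and vector combinations as undecided.

1. Add plasmid-free parent and deletion, with and without DMSO. This pair reveals a masked response whatever the cause.
2. Grow the cultures in strip plates and stain with 0.2% crystal violet. Strips let you see the walls.
3. Photograph bottoms and air–liquid rings separately. Inspection can flag a difference that totals miss, although it supplies no effect size.
4. Dissolve in 30% acetic acid, read OD590 and compare the two pairs. If they agree, use the vector totals for planning.
5. If only the plasmid-free pair differs, calculate replicate numbers from its difference and scatter, and run the survey plasmid-free. That pair does not repair the complementation comparison, so budget complementation as a separate task.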